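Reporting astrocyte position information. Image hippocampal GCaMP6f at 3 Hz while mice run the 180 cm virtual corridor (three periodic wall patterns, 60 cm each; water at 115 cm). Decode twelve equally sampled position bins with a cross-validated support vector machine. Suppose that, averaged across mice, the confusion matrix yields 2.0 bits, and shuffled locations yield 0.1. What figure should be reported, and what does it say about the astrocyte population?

Let's put the scale on the board first. Twelve equally sampled bins allow at most log₂12, or 3.58 bits. The shuffle estimates our finite-sampling bias at 0.1 bits, so the measured 2.0 becomes 1.9.

Now we ask what else the apparatus does. The walls mark location, but they also stimulate the eyes, and their light could leak into the detector. Could the signal simply tell us which pattern is showing? Perfect recognition of three equally common patterns supplies log₂3, or 1.58 bits, leaving us guessing among the four bins within each. We are about 0.3 bits above that ceiling, so pattern identity alone falls short even if it is read without error.

The water also prompts slowing and licking near 115 cm, and that, like the pattern transitions, could help distinguish bins. These are possible sources of the position information, so they limit claims about mechanism without changing the amount decoded. GCaMP6f and 3 Hz sampling smooth the signal, but astrocytic events last seconds, and at roughly 10–20 cm/s we collect two to four frames per 15 cm bin, which is adequate.

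We should report about 1.9 bits of bias-corrected position information out of a possible 3.58, alongside the raw and shuffled values. The population's calcium activity distinguishes locations more finely than wall-pattern identity allows, with at least about 0.3 bits concerning position within a pattern. Because a decoder can miss information, this is a lower-bound estimate for this task, though it does not establish a map independent of cues and reward.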